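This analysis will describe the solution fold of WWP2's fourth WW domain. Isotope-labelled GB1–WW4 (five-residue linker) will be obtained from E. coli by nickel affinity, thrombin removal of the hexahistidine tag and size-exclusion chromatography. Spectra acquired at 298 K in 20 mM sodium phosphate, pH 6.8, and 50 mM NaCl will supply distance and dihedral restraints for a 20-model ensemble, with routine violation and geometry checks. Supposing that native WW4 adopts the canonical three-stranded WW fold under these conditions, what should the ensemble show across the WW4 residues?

The ensemble will converge where restraints are dense. A folded WW domain gives many cross-strand and aromatic-core NOEs, whereas its tails give few.

GB1 could distort the result only by binding WW4 well enough to compete with its native packing. That is unlikely for a small, stable, highly soluble tag that folds independently and is separated by a linker, and persistent contact would show up as interdomain NOEs in the spectra already planned. The two domains should simply vary in relative orientation, so the models will be superimposed on WW4 alone.

Across WW4, all 20 models should show a twisted, three-stranded antiparallel β-sheet, with a backbone RMSD of roughly 0.5 Å over the ordered residues. The first conserved tryptophan should pack against a central-strand aromatic residue and the C-terminal proline on one face, leaving the ligand-binding groove exposed on the other. The first loop may vary somewhat and the termini will fray, around a well-defined canonical WW fold.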